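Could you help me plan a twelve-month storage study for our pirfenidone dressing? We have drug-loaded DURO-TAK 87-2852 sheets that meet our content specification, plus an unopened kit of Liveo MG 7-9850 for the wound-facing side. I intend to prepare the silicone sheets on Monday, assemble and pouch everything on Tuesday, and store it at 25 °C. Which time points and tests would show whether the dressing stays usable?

Make the storage batch by curing liquid silicone directly on the acrylic. Silicone sheets cured beforehand bond poorly and can remain on the wound, so you could spend a year aging dressings that were faulty from the start.

1. Dry the matrix to below 1% residual solvent, starting with an hour at 80 °C. It must be dry and uniform for the silicone to cure.
2. Mix the parts 1:1, degas, and spread 15–20 mg/cm² within 30 minutes. Treat 10 mg/cm² as borderline.
3. Heat at 80 °C for 20 minutes, add a low-density polyethylene liner, and cut.
4. Peel samples from a test surface before pouching. If they smear or leave gel, correct the drying, thickness or cure before starting the clock.
5. At 0, 3, 6, 9 and 12 months, measure drug content, degradation products, release and silicone transfer against limits set in advance.

The evidence against lamination is qualitative and limited to this material pair, so peel a few laminated pieces too if you want confirmation. Patient use would also require validated sterilization and safety testing.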